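A nanoparticle chemist would naturally assume that plenty of high-affinity protein fills every ligand on a particle. From my reading, that fails when a few ligands sit on tethers no longer than the dense polymer around them. Most particles can remain empty, probably because neighbouring chains shield the ligands.

Blots of the lipid carrier ApoE have a related problem. The antibody WUE-4 sees it poorly when it carries sialic acids, possibly because they lie over the recognition site, so extra sugar can mimic reduced secretion. What I take from both is that weak binding may mean an obstructed target as easily as a scarce one.

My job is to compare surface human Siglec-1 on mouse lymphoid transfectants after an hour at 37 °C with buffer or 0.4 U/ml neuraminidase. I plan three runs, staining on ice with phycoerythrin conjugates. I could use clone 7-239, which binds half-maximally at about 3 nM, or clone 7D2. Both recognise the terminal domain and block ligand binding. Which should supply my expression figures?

My two groups will differ in what crowds around the target, and the particles warn me that affinity needn't overcome neighbours fixed at high density. The cell's own sialic acids are my polymer coat. Control cells would read low, like sugar-bearing ApoE, and I'd mistake the difference for upregulation. For ApoE, the answer is to digest every sample, but here that would erase the comparison I want.

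So I need an antibody that tolerates the sugars, and the shared domain and blocking activity can't identify it. It simply has to be known that 7-239 staining rises on desialylation, whereas 7D2 changes only slightly. I'll take approximate abundance from 7D2, titrate it on both groups, and compare background-subtracted medians. If I run 7-239 too, it gets its own tubes, and I'll record any rise confined to that clone as improved accessibility.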